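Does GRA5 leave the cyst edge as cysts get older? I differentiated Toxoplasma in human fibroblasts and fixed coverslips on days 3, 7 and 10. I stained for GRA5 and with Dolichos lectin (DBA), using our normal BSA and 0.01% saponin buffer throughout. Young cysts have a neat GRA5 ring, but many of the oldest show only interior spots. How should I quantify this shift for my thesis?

**Best answer:** First check whether your buffer caused it. Detergent sensitivity changes as cysts mature, and even 0.01% saponin, present throughout staining, can strip GRA5 from old cysts while largely sparing young ones.

Fix fresh coverslips in 4% paraformaldehyde for 10 minutes and quench with 0.1 M glycine. At every age, give one coverslip 0.01% saponin for just 10 minutes, wash it out, and use no detergent in any later block, stain or wash. This preserves the ring.

That pulse leaves the wall unstained by DBA at days 1 to 3, so add two companions per age. Block them for 30 minutes at room temperature with either 0.01% saponin or 0.2% Triton X-100, and keep that detergent throughout. Saponin reveals the wall at days 2 and 3. Triton reveals it at day 1 and serves as an extraction control.

Find cysts by transmitted light, confirm them with a bradyzoite marker, and divide ring-positive cysts by cysts imaged for each age and treatment. If old cysts keep their rings only after the pulse, suspect extraction. Your spots could be displaced or newly accessible protein.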